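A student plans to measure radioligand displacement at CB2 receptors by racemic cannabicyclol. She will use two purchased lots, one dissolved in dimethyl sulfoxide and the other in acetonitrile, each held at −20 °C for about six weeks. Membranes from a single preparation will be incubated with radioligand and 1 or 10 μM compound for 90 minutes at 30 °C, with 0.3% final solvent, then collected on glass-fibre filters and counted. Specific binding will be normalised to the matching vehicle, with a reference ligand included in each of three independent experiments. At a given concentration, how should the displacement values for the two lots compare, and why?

I picture a cannabicyclol molecule spending six weeks in each vial. In dimethyl sulfoxide at −20 °C it sits in a frozen solid, perhaps concentrated in small liquid pockets if the solvent has absorbed water. In acetonitrile it stays in cold solution. Could either environment alter it? Its alkenes were consumed in forming the cyclobutane ring, so it lacks the reactive double bonds behind much cannabinoid isomerisation and oxidation. The phenol could oxidise slowly, but a dark freezer and neutral aprotic solvent offer little encouragement, and 90 minutes at 30 °C is also mild.

I can put a size on that risk. For simple competition, even losing 10% of one lot would change displacement by less than three percentage points at the steepest part of the curve. A ten-point gap would require losing about a third, far more than I would expect here.

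Next the molecule is thawed, mixed and diluted into buffer. Being very lipophilic, it moves into membranes, onto any albumin and partly onto plastic, and may aggregate somewhat at 10 µM. Its free concentration could be well below nominal, but once the solvent has dispersed to 0.3%, molecules from either lot meet essentially the same surroundings. That affects apparent potency for both alike, provided the frozen stock is fully thawed and mixed.

Finally it reaches a receptor exposed to a trace of one solvent or the other. Either might slightly alter radioligand binding, but at 0.3% the effect should be small, and the matching vehicle accounts for most of it. Filtration and counting are then identical.

I expect the two lots to give the same displacement within experimental scatter at each concentration, with more at 10 µM than at 1 µM unless displacement has already plateaued. Both deliver the same intact racemate at the same nominal concentration to the same receptor preparation.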